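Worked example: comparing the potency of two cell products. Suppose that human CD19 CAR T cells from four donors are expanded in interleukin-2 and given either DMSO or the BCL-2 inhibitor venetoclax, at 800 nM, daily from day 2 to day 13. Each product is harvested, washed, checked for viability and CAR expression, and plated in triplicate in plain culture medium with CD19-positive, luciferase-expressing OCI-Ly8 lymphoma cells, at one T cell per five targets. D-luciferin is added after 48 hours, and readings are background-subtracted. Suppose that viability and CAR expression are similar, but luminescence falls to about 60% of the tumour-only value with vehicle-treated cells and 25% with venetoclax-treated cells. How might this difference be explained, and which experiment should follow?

Your venetoclax arm leaves about 40% as much tumour signal as the vehicle arm. Luciferase killing assays were designed for effectors that bring only their own activity into the well, whereas yours have spent twelve days in a lipophilic drug to which lymphoma cells can respond. Retained venetoclax could therefore kill or sensitise targets.

The amounts argue against this dominating. As a rough estimate, 4,000 T cells occupy 2 nanolitres, a hundred-thousandth of a 200 microlitre well. Even hundredfold to thousandfold accumulation, followed by complete release, would give about 1 to 8 nM, much of it bound by serum. OCI-Ly8 would have to respond strongly at that level, or washing would have to be poor. This is less likely than a change in the T cells, but is cheap to check.

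Comparing equal cell numbers also assumes comparable populations. Similar viability and CAR expression do not guarantee that, since BCL-2 inhibition can favour particular subsets. At one effector per five targets, differences in survival and repeated killing could readily produce your gap. That would still be a real gain in product potency.

The likeliest explanation is that venetoclax selected or conditioned a more effective T cell population. Next, run a drug-free repeated tumour challenge with matched CD4/CD8 and memory composition, counting T cells and surviving targets each round. Include identically treated untransduced cells, and vehicle CAR T cells given medium conditioned by the washed venetoclax product, to test carryover. An advantage that survives matching indicates improved function per cell, while one that disappears indicates subset selection.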